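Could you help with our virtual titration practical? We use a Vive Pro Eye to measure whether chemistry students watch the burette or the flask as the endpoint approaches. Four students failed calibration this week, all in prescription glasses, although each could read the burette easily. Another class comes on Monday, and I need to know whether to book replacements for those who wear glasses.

Keep those students, and fold the headset's lower rubber flaps away from its lenses as you fit each one. Frames can shove these flaps over the infrared illuminators while leaving the burette readable, so good vision does not show that the tracker is unobstructed.

On Monday, warm the headset before class to reduce misting, check the flaps again once it is seated, and calibrate with glasses on. This usually works, but the support is informal, so try it on your four students first. Allow generous gaze regions around the glassware, because glasses still reduce accuracy and precision.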